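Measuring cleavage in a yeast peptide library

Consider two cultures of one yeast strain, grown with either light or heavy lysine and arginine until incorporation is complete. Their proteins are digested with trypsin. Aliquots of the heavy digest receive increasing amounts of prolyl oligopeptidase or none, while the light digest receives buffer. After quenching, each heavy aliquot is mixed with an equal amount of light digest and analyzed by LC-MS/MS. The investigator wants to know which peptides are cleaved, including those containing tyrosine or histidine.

Before interpreting an isotope ratio, consider how the label was introduced. Chemical tagging with TMAB-NHS can expose each sample to different impurities, which iodinate tyrosine and histidine or cyanylate cysteine. Peptides bearing these residues are then excluded by default, since their intensities can change independently of the enzyme. Here the isotopes were incorporated during growth. No tagging reagent was used, and the standard calculation applies to peptides with and without those residues.

Determine the heavy-to-light ratio for every confidently identified pair. Divide it by the same peptide's ratio in the mixture without enzyme, which accounts for starting differences between the cultures:

Fraction cleaved = 1 − (ratio with enzyme / ratio without enzyme).

As a working classification, good substrates lose at least 60% at the largest enzyme amount, and weak substrates lose 20–60%. Accept either assignment only when depletion increases consistently with enzyme and recurs in replicates. Heavy peptides that accumulate should be examined separately as candidate products. A tyrosine or histidine peptide that meets the depletion criteria is reported as a substrate like any other.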